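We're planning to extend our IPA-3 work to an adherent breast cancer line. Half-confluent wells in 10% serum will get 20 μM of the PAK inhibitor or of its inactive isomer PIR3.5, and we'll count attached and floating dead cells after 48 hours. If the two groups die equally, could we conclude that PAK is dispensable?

Your only yardstick is another chemical treatment. When a yardstick causes the outcome too, a tie can mean that both agents work. Antiviral coatings can look useless beside bare steel because steel itself depletes some viruses during long wet contact.

PIR3.5 could be your steel, leading you to discard a real dependence. It kills HL-60 leukemia cells far more effectively than IPA-3, though that doesn't predict its behaviour in your line.

Add untreated and vehicle wells, and try both compounds at 5, 10 and 20 μM at fixed density. If PIR3.5 kills, IPA-3's mechanism remains open, so test an unrelated inhibitor and PAK depletion. If neither kills, check IPA-3's cellular fluorescence at one hour, since low uptake can mimic resistance.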